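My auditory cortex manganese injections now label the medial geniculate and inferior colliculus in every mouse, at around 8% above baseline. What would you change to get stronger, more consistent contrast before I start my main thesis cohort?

I'd keep the injection as it is. Labeling both targets in every mouse at 8% is a good result, and more manganese risks toxicity and spread beyond auditory cortex.

The easiest gains are in measurement. Use each mouse's own baseline, correct for coil bias, and fix the scan delay, body temperature and sound exposure. For a 3D spoiled gradient echo, start around TR 25 ms, minimum TE and a 25 to 30 degree flip angle. T1 mapping is better if coil placement varies between sessions.

Before committing, scan three mice at about 6, 12 and 24 hours to choose the best delay. After a nanoliter injection, direct targets like these may be brightest early and fade as the cortical site empties. Then size the cohort from your between-animal variation, and add a short scan just after injection so you can account for differences in delivery.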